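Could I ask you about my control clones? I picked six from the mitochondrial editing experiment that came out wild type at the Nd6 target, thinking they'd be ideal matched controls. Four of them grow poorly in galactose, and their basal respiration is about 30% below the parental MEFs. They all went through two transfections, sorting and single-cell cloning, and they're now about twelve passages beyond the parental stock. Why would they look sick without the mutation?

Wild type at Nd6 doesn't mean unedited elsewhere. I'd consider these causes, in order:

1. Off-target mtDNA edits may have reached high heteroplasmy during cloning. Sequence whole mtDNA from all six and the parent, looking for C-to-T and G-to-A changes, and drop affected clones.
2. Clonal variation and passage can shift MEF respiration this much. Compare with passage-matched parental subclones, normalizing to cell number.
3. mtDNA may be depleted. Check copy number by qPCR, and retest low clones after recovery with uridine and pyruvate.

Start with qPCR and a mycoplasma test while sequencing runs, and freeze stocks now. Screen your mutant clones too, since they share these risks. Rather than keeping only the two healthy clones, I'd add several controls taken through the same procedure with a catalytically inactive editor.

If DdCBE off-targets force a remake, reduce them by lowering expression with T2A-linked monomers, a hammerhead ribozyme before the polyadenylation signal, or both. Recheck on-target editing, which may also fall.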